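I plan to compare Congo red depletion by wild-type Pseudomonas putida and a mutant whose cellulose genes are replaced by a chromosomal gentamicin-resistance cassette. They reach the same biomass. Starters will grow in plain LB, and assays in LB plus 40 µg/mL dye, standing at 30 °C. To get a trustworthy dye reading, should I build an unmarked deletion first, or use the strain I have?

People usually worry that a mutant takes up less dye because it grows less, but your biomasses match.

What made me pause is that everything carried into a pellet gets counted as one thing, so any stray solid raises the estimate. Chemists overestimate grafting onto cellulose in this way, when unattached polymer particles come down with their product.

In dye depletion, the stray solid can be Congo red precipitated by gentamicin. It imitates polysaccharide binding, so people selecting plasmids must keep the drug out of all dye cultures and controls. But precipitation takes the antibiotic itself, and none of your media contains any. A resistance cassette doesn't make gentamicin.

Use the strain you have. Start both at the same density, include the ordinary cell-free and dye-free tubes, break up any pellicles, spin at 14,000 × g for five minutes, and read at 490 nm.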